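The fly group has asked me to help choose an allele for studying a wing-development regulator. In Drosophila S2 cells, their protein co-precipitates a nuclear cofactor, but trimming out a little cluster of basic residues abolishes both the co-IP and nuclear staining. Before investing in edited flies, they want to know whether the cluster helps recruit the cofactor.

I want to disturb this cluster while keeping its import function. If it fits the four-residue classical monopartite signal, position three is my target, because importin depends on it least. I will make alanine and milder substitutions there, check nuclear staining, and compare co-IPs with wild type and the deletion. Nuclear protein without cofactor would indicate a role beyond import, while unchanged binding would not exclude one. I will skip attaching another localization signal. Wherever attached, it could conceivably supply the missing binding surface, so rescue would leave us undecided.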